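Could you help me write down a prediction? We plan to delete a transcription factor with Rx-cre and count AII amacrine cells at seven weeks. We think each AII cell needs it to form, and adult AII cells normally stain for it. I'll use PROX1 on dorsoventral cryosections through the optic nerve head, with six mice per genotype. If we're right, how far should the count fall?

Your prediction depends on how much of the population the deletion actually reaches. When a removal leaves some members intact, they go on doing the job, and the thing removed looks less important than it is. Immunologists meet this when they deplete nearly all of a mouse's neutrophils and an oxidation-sensitive implant still breaks down almost on schedule, possibly because the remaining few of these immune cells supply enough oxidant.

Your leftovers would be progenitors that never recombine and still make AII cells. The observed loss will be roughly the true loss times the fraction recombined. If that fraction were 60% along your sections, an absolute requirement would show as a 60% drop, and you might invent a second pathway to explain the rest.

Rx-cre can give complete deletion in nasal retina and mosaic deletion elsewhere, so your plane misses the place where the count should approach zero. This pattern is known from one colony, so confirm it by staining oriented wholemounts for the factor. Mark eyes before enucleation, record the side and cut nasotemporally. Report nasal fields on their own, against controls at the same eccentricity. Then co-stain surviving AII cells: your hypothesis predicts that they will all retain the factor.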